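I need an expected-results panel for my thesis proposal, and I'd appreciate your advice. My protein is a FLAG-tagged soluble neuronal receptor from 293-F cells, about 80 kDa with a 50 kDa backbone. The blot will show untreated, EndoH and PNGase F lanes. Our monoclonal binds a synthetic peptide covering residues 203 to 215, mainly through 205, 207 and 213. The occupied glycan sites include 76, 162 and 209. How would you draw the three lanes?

Line up your glycan sites against the full epitope before drawing anything. Site 209 lies among the contacts, so show the PNGase F lane as a dashed box at 50 kDa, captioned "protein present, detection uncertain." A bold band would assume that digestion merely exposes the peptide. It also changes asparagine 209 to aspartate, and that charge might eliminate binding, although your antibody needs no glycan and 209 is not a main contact.

Draw the untreated band at 80 kDa. EndoH spares the asparagine, so a visible signal is reasonable there. Keep it near 80 if your cells make mostly complex glycans, or smear it toward 50 if they are mixed.

Add Coomassie and anti-FLAG panels of the same digests, with an enzyme-only lane. A 50 kDa band in both would identify a blank monoclonal lane as failed recognition. Present this as a possibility, because the precedent is limited and its cause unconfirmed. You could propose testing the cause with peptides containing asparagine or aspartate at 209.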